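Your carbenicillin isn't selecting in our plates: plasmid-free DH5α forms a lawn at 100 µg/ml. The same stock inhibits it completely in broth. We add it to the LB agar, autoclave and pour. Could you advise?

Autoclaving is almost certainly destroying the carbenicillin, which is heat sensitive. Your broth result shows that the stock is active, so it just needs to go in after sterilisation.

1. Autoclave the LB agar without antibiotic and cool it to 50 to 55°C, ideally in a water bath.
2. Add filter-sterilised carbenicillin to 100 µg/ml (1 ml of a 100 mg/ml stock per litre), swirl well and pour.
3. Store the plates bagged at 4°C and use them within about a month.
4. Test the batch with plasmid-free DH5α and a resistant strain, such as one carrying pUC19. Only the latter should grow overnight.

Please discard the remaining old plates. Any clones picked from them were effectively unselected, so restreak them on the new batch or repeat the transformation.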